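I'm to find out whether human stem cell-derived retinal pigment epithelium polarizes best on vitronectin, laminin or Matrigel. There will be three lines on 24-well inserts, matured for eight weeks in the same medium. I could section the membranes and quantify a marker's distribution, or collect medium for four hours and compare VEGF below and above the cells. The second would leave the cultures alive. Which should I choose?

With the medium assay, one of my two samples has to pass through the very material I'm changing. Anything measured downstream of a variable layer risks mixing up output with recovery, and a brief collection may miss slower processes too.

For me, that would mean the most retentive matrix looking like the worst polarizer. In porcine cells, four-hour VEGF ratios can be level or inverted on coated inserts despite correct membrane polarity, which flatters uncoated ones. Trapping and slow apical clearance are only proposed explanations. For human cells on these matrices I have just a suspicion, which I can check by collecting medium from the inserts I later fix. Flat ratios alongside a correctly placed marker would show the same mismatch.

I'll base the ranking on sections, then. I'll fix for 30 minutes in 4% paraformaldehyde, cryoprotect, cut at 10 µm and stain BEST1. The score will be basolateral fluorescence per signal area over apical fluorescence per signal area, averaged across lines, with values above one indicating correct polarity. VEGF will serve only as corroboration.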